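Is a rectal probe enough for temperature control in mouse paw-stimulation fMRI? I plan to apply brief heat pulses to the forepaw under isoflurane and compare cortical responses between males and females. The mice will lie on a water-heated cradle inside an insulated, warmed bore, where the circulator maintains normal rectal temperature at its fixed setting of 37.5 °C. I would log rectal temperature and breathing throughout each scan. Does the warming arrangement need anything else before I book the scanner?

Your arrangement is fine, and the rectal probe is the right way to monitor it.

The time to worry is when a cradle needs water hotter than about 38 °C to keep the animal warm. In isoflurane-anesthetized mice, such cradles can bring the contact between belly and floor to 45 °C or more over the pipes while rectal temperature looks normal. That matters for a heat experiment because nociceptors in hairless paw skin begin firing at roughly 40–42 °C.

Your water, however, is at 37.5 °C, and that is enough to maintain the mouse. A floor cannot become hotter than the water that heats it, so yours cannot drive skin into the noxious range. The back may be somewhat cooler than the core, but you have no reason to build different equipment or map the floor.

Let rectal temperature settle before the first pulse, log it with breathing as planned, and use the same bath setting for both sexes. Put that setting in your methods and book the scanner.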